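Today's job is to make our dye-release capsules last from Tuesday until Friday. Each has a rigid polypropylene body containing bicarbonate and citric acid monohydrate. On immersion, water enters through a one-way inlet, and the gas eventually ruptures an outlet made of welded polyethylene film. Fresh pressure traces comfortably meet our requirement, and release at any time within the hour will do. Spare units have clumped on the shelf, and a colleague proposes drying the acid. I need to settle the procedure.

I will dry the acid, as proposed, and keep it dry until use. Clumping points to reaction in storage, and removing water is the direct remedy.

Drying would worry me if the capsule vented through exposed gelatin. That material appears to lose strength as it soaks, so a slower reaction breaks it later and at lower pressure. Our outlet is polyethylene, which does not soften appreciably during an hour in water. It should rupture at about the same pressure even if the gas takes longer to arrive. I have no reason to preserve the crystal water or add a protective coat.

First, I will weigh the acid, vacuum-dry it at 55 °C for three nights, and reweigh it after cooling in a closed container. A loss of around 8% would mean that most of the crystal water has gone. To fill on Tuesday, I need to start the previous week.

Second, I will blend it with dry bicarbonate, reducing the weighed acid by the fraction lost so that each unit contains the same amount of actual acid as before. The bicarbonate stays out of the oven because heat can decompose it.

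Third, I will fill and close the bodies in a dry glove box and heat-seal them into foil pouches there. Otherwise, room air would put moisture back. They can then wait at room temperature.

Fourth, I will record pressure against time for at least five units on Tuesday and five on Friday, noting assembly humidity, lag, slope, peak and where each one opens. I will also open a spare to look for clumps.

If the powder is loose and the film ruptures above our required pressure within the hour, the job is done. A somewhat longer lag would be no reason to change the plan.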